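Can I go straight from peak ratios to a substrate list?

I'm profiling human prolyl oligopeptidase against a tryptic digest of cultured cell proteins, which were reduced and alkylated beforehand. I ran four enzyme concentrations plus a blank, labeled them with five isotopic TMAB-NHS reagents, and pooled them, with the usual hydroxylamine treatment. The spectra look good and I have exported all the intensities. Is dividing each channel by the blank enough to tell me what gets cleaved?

Best answer: Your five intensities come from five labeling reactions, each using a separately manufactured reagent. Those reagents can contain impurities that iodinate Tyr and His and cyanylate Cys. Whatever reacts disappears from the peak you exported, so your ratio is the true one multiplied by (1 − f_enzyme) / (1 − f_blank), where f is the fraction diverted. If an enzyme channel lost 30% and the blank lost nothing, you would read 30% cleavage where none occurred.

So you need to filter before dividing. Normalizing won't rescue a residue-specific loss, and hydroxylamine strips tag esters from Tyr without removing iodine. Your alkylation should protect Cys, but it does nothing for the other two.

First, search with TMAB on N-termini and Lys, nontryptic C-termini allowed, and your alkyl group accounted for. Add variable Met oxidation, Tyr/His iodination (+125.897 Da for one, +251.793 Da for two), and cyanylation of free Cys (+24.995 Da).

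Second, inspect the matches. Tags should equal free amines, charge should fit the sequence, and most big fragments should be b or y ions.

Third, and most important, drop every sequence with Tyr, His or Cys, however it behaves. Yes, that includes clean-looking unmodified peptides, because those are the peaks that shrink, and you can easily miss their side products. Losing about half your list is normal.

Fourth, calculate 1 − enzyme/blank for the rest. At your highest concentration, call 60% or more good and 20–60% weak, provided the lower doses fit the trend. Handle rising products separately.

Fifth, swap tags in your next replicate. Cleavage tracks concentration, while artifacts track the reagent.

It isn't established that every batch does this. Test yours by labeling identical untreated aliquots with all five tags and comparing scatter between dropped and kept peptides. Loosen the filter only if channels match and side products are negligible. Until then, call those residues untested, or study them label-free.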